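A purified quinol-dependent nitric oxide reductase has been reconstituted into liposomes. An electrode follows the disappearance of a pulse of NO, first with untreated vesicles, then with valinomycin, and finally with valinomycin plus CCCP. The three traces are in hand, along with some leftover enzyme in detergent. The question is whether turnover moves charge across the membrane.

Test each ionophore on detergent-solubilised enzyme, then uncouple fresh vesicles with a non-inhibitory protonophore alone. To see why, let the coupled rate be v. Removing the opposing gradient multiplies it by R, while direct drug action multiplies it by f. The observed ratio is therefore vRf/v = Rf. Valinomycin can inhibit this enzyme, lowering f enough to cancel R, even after CCCP is added. Detergent permits no gradient, so there, rate with drug / rate with solvent estimates f. Choose f near 1. High NO can preferentially suppress the uncoupled rate, so take both slopes at one low concentration, around 5–10 µM.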